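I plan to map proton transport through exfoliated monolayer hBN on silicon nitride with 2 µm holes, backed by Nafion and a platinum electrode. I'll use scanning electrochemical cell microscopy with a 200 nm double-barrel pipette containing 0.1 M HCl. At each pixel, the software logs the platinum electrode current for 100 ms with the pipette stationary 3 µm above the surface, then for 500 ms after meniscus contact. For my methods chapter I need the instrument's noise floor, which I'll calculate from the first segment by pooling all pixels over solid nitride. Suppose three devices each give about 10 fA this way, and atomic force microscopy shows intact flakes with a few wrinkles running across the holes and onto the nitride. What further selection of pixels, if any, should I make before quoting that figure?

The wrinkles are the obvious reason to consider excluding pixels, because they run from the holes onto the nitride. If one carried water or acid, it could give protons a route sideways to the Nafion, and a pixel over apparently solid support could then pass a real current. That would matter if you were estimating noise from the 500 ms after contact.

Your segment comes before contact, though. The acid is held at the end of a 200 nm pipette, with 3 µm of air between it and the sample, a gap about fifteen times the tip width. Protons cannot reach a wrinkle across that gap, so what lies beneath the tip should make no practical difference. Ions can still move between the two barrels through the hanging meniscus, but that current returns within the pipette, and you are recording at the platinum. Likewise, a droplet left by an earlier landing might spread along a wrinkle, but it is no longer connected to the pipette and cannot complete the circuit.

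That leaves electrical effects. Moving the pipette can induce a current by changing the stray capacitance, but yours is stationary during the recording. Any settling left from the move would depend mainly on timing, so choosing pixels by their distance from wrinkles would not address it. Amplifier noise and pickup through the platinum and Nafion remain, and those properly belong in the noise floor of the assembled instrument. Getting about 10 fA on three separate devices is also what I would expect if the electronics and shielding set the value, rather than the details of each flake.

Landing the meniscus can add capacitance and noise of its own, so the smallest detectable proton current may be somewhat higher. But you have asked for the instrument's floor, and the first segment measures that.

I am confident you need no further selection. Pool all the solid nitride pixels as planned, and quote about 10 fA as the noise floor measured with the pipette held out of contact.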